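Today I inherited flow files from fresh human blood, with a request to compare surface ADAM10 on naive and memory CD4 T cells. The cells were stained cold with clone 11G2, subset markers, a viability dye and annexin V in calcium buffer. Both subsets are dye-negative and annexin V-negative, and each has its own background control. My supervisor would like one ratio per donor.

Both subsets are annexin V-negative, which matters with this clone. 11G2 can almost stop binding apoptotic T cells despite increased ADAM10-dependent shedding, probably because exposed phosphatidylserine brings its epitope too close to the membrane. A comparison between live and apoptotic cells would therefore need an independent measurement. Neither of my populations exposes that lipid, so ordinary staining should serve. I will subtract each subset's background from its median fluorescence, divide the memory value by the naive value for each donor, and report that as relative surface ADAM10.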